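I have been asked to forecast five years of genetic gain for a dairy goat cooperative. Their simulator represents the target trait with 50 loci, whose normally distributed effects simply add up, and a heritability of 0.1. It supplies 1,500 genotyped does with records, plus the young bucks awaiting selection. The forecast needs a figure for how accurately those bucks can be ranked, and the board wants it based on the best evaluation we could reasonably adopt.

Borrowing GBLUP's accuracy could understate the gain. With about 50 QTL, a tuned random forest can beat it despite pure additivity, because trees concentrate on the largest loci while GBLUP gives every marker equal prior variance. Our small reference and low heritability favour that modest advantage. I will tune separately, fit both to 20 shared replicates, and forecast from each model's correlation with the bucks' true breeding values. I will repeat with 100 and 5,000 QTL, since forest accuracy falls as loci are added while GBLUP's barely changes.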